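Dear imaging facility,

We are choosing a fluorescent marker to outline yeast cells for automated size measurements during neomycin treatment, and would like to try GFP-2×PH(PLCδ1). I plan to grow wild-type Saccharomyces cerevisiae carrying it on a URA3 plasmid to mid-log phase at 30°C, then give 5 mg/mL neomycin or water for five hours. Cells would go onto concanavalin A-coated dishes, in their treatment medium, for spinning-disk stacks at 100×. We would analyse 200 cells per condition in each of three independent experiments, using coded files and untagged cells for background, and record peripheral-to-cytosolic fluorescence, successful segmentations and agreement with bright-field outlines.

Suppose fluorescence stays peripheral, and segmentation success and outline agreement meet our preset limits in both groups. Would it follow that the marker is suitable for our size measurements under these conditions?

Thank you for setting out the proposed test. This marker outlines cells by binding PI(4,5)P2 on the inner face of the plasma membrane, and neomycin can bind the same lipid. The natural worry is that treatment would displace the probe and spoil the outlines. However, that would appear as a lower peripheral-to-cytosolic ratio and poorer segmentation, which you are measuring at the intended dose and time, with the drug still present.

Peripheral fluorescence could also persist simply because little neomycin enters yeast. That would undermine a claim about drug access or lipid binding, but your measurement only needs the marker to follow the cell boundary, whatever the reason it stays there.

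Could something else produce a convincing rim? Wall or medium autofluorescence would appear in the untagged cells. A large vacuole can press cytosolic GFP into a peripheral band, but confocal stacks should generally distinguish this from a thin membrane signal, and any resulting boundary error would show against bright-field. That comparison is valuable because it does not depend on lipid binding. It would also expose missed buds or a treatment-dependent shift in the apparent edge large enough to breach your limits.

Plasmid copy number varies, so dim cells might drop out, but your segmentation success criterion covers that in both groups. Strong expression could sequester some lipid and affect growth, yet both groups carry the same construct, and you are asking whether those cells can be measured accurately. Concanavalin A mounting is likewise shared, and nothing described suggests that it would distort the comparison.

If the results meet your preset limits, it would follow that the marker is suitable for size measurements in this strain at this dose, duration and imaging setup. I am quite confident that the remaining risk of misleading outlines is small, because your test directly measures the performance you need and would reveal the plausible failures. Please go ahead as planned.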